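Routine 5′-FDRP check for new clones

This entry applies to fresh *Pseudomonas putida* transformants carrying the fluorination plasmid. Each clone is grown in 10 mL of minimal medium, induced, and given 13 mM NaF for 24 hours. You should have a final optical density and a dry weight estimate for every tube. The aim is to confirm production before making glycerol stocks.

1. Centrifuge and keep the supernatant. It probably holds most of the 5′-FDRP, despite the molecule's charge.

2. Do this even for clones that grew well, because density can hide fluoride damage to membranes. Whether product leaks or is exported remains unsettled.

3. Assay the supernatant with submicromolar standards in medium, since the product is dilute.

4. Assay wash and pellet as well, because the expected split rests on sparse evidence.

5. Judge clones on the sum of concentration × volume ÷ recovery across each tube's fractions. An empty pellet alone cannot disqualify a clone.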